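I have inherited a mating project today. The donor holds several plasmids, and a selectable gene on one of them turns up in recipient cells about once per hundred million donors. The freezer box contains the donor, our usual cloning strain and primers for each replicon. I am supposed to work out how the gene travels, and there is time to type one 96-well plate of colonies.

With transfer this scarce, I may be selecting rearrangements, and my recipient could decide which ones appear. Even two recA⁻ E. coli strains can disagree, so filling the plate from one would preserve its bias. I'll mate three lineages in parallel and type 30 colonies each for the gene and replicons. Other labs don't consistently see this effect, so separate tallies will be my check.

Then I'll transform each product into the same plasmid-free host and repeat the mating. Much higher transfer would suggest a rare rearrangement followed by easy conjugation.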